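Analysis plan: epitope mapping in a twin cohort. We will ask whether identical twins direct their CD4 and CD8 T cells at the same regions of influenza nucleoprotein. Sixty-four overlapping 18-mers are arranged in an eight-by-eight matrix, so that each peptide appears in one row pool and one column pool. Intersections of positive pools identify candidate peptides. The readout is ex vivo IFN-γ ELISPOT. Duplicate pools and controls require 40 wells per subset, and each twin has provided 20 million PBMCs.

Cell allocation. Each entire sample will undergo a single separation with anti-CD8 Dynabeads. Captured cells will enter the CD8 matrix with beads attached and no added antigen-presenting cells, since they yield about as many spots as CD4-depleted PBMCs. Uncaptured cells will enter the CD4 matrix. Each fraction, in 4 ml at 100 µl per well, fills 40 wells. Depleting two half-samples would fill only 20 apiece.

Stimulation. Each peptide will be at 3.3 µg/ml in the CD8 matrix and 0.33 µg/ml in the CD4 matrix for 24 hours. The lower dose can erase CD8 intersections. The higher dose, or capturing CD4 cells on beads, may cost about two thirds of CD4 spots.

Qualification. Those CD4 estimates rest on little evidence, so we will first titrate both fractions in known responders with matched DMSO. We will also verify CD8 depletion above 95% and compare captured cells with CD4-depleted PBMCs from equal inputs.

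Interpretation. Twin concordance will use background-subtracted spots per 500,000 starting PBMCs. Borderline CD8 intersections will remain provisional because sensitivity near the detection limit is uncertain.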